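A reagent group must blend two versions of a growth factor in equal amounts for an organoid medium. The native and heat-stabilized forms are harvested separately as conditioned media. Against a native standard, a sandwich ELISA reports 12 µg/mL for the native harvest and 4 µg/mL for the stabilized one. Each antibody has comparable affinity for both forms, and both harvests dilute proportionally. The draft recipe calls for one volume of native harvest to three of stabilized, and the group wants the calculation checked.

Start with how a well produces signal. Protein is captured, and the detector then binds some of what is held. For parallel curves, write the signal as S = f(kC), where C is concentration and k describes that form's combined capture and detection efficiency. Affinities measured singly do not fix k, because capture may alter a distant epitope.

The native curve reports the concentration A that would give the same signal. Thus k(native) × A = k(stabilized) × C, so A = rC, where r = k(stabilized) / k(native).

Diluting by d gives rC/d, and multiplying back gives rC every time. Proportional dilution therefore holds however wrong the answer is.

Finding r requires a known C. Purify both forms from the production host and process, quantify them by A280, and titrate them together in blank medium. Fit four-parameter logistic curves and calculate r = A/C at each dilution. If it is constant, the stabilized harvest contains 4/r µg/mL. Otherwise, reread it directly against its own curve.

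Equal masses require 12/(4/r) = 3r volumes of stabilized harvest per volume of native. The draft assumes r = 1, but if r were one third, equal volumes would be right. Measure r before blending.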